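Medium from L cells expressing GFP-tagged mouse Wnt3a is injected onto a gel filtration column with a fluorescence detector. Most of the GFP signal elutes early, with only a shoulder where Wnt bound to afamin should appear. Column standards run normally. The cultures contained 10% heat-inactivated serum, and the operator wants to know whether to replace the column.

The sizes of Wnt3a particles reflect how much working afamin was present during culture. Heating serum at 56 °C impairs formation of the afamin complex, so large assemblies dominate, and a new column will not help. Condition fresh media with unheated serum, heated serum from that lot, and heated serum plus purified afamin. Inject without detergent or concentration, and compare background-subtracted areas. Unheated or supplemented serum should strengthen the shoulder, although roughly half the Wnt may remain large. That material appears active and dissociable by Wnt-binding proteins, so assay it before discarding it.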